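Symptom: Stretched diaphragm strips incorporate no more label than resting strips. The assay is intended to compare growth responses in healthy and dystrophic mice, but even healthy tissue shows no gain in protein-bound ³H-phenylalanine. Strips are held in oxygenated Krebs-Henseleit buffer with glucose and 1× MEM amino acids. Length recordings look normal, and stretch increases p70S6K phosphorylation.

Such readings can arise when the stimulus reaches mTOR but the bathing solution does not support faster translation. Mouse extensor digitorum longus can behave this way in supplemented buffer, yet increases both signaling and synthesis in high-glucose DMEM. Evidence is confined to one laboratory, so treat this as a candidate explanation for diaphragm.

**Action:** Check the solution before stretching harder or comparing genotypes.

1. Assign healthy strips to rest or stretch in either the current buffer or DMEM with 25 mM glucose. Use the assigned medium from preincubation onward, exchanging it every 30 minutes.
2. Finish with half an hour in 2.7 mM total phenylalanine and 10 µCi/mL tracer, retaining some medium.
3. Precipitate with 10% trichloroacetic acid and wash at least five times. Calculate (cpm/mg protein)/(medium cpm/nmol phenylalanine × 0.5 h).
4. Recheck Thr389 phosphorylation under each condition.

**Acceptance:** Begin the disease comparison once healthy strips reliably incorporate more label with stretch. Phosphorylation alone does not qualify a medium. If DMEM works, use it whole, because the responsible nutrient is unknown.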